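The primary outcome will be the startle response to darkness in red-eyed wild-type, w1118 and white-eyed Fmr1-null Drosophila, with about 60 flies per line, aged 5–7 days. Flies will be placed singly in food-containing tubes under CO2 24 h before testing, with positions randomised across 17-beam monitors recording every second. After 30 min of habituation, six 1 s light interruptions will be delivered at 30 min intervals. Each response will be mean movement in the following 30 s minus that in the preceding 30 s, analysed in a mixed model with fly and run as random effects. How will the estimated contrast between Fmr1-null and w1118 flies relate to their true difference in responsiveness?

Carbon dioxide does more than immobilise flies, since it can depress later activity, and a neurological mutant might recover differently. After brief anaesthesia, however, 24 hours is a customary and usually adequate recovery period. The food prevents starvation and dehydration from driving activity, and the tubes confine all lines equally. Any residual handling effect would have to be both persistent and genotype-specific to distort the contrast, which is unlikely.

The monitors and lighting also act on the animals. White eyes lack screening pigment, which changes effective light exposure and visual performance, so the same interruption is not the same stimulus for red-eyed and white-eyed flies. This could substantially affect comparisons with the red-eyed line, but Fmr1-null and w1118 flies share the white-eyed condition. The infrared beams are essentially invisible to them, and randomised positions spread any unevenness in illumination or warmth across lines.

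Baseline mobility is the remaining concern. Subtracting the preceding 30 seconds removes an additive difference in activity, although it would not correct a ceiling or a motor limitation. For a ceiling to matter, one line would have to be moving near its maximum before the stimulus. Settled flies usually alternate walking with rest, leaving considerable room to respond, and 17 beams sampled every second register movements that a single beam would miss. The recorded baselines will show whether either line is unexpectedly extreme. Thirty-minute gaps should also keep one response out of the next baseline.

The estimated contrast should therefore track the true difference between Fmr1-null and w1118 in direction and approximate size, with sampling error but no substantial built-in bias. It measures the change in locomotion averaged over 30 seconds, so it will be smaller than any brief peak difference. Attributing that difference between lines specifically to Fmr1 additionally assumes comparable genetic backgrounds.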